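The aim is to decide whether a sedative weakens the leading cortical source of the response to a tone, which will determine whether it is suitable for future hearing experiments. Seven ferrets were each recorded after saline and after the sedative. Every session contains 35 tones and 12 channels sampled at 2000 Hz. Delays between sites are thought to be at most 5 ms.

The drug comparison depends on identifying the source correctly, so each tone will receive its own General Linear Kalman Filter fit, with ten lags and both adaptation constants at 0.03. Squared partial directed coherence will be averaged within sessions, and the leading site's summed outflow compared between treatments within animals. Delayed peaks are acceptable for this outcome.

A joint fit at these settings could substitute spurious outflow for real outflow, and would need downsampling or far smaller constants. Since goodness of fit cannot expose that error, we will verify that auditory cortex leads under saline.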